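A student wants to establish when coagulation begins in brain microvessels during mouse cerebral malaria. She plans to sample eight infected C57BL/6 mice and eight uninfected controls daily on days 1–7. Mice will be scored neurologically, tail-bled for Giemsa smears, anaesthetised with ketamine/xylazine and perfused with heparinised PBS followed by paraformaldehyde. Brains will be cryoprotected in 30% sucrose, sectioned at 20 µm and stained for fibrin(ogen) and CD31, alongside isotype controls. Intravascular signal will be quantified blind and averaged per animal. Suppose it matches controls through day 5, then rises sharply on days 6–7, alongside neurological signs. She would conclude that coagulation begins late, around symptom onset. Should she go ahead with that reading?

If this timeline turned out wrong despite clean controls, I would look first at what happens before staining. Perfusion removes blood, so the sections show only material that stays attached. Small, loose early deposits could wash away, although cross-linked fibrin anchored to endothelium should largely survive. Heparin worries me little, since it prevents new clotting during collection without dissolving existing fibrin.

But which kind of material would the first clots be? A coagulum is likely to start small and weakly attached, and it may drift or dissolve before anything lodges firmly. The flush should therefore be most effective against the very stage she wants to date. If such coagula were forming on days 2–5, her sections could still match controls until stable occlusions appeared on day 6. Uninfected brains and isotype controls cannot expose that loss, and neither more mice nor a better antibody can recover material that has left the brain. Trapped plasma might add to the late signal, but her claim of late onset rests on the early negatives.

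I would not adopt her reading. The sections date perfusion-resistant deposition, and coagulation may begin earlier, although these data do not prove that either. She should add two-photon imaging through a thinned skull on days 1–5, using fluorescent fibrinogen and a plasma label in unheparinised infected and control mice, and score moving coagula separately from fixed ones. This reaches only superficial cortex, but an excess of coagula in living infected mice that is absent from their sections afterwards would show that histology misses the beginning.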